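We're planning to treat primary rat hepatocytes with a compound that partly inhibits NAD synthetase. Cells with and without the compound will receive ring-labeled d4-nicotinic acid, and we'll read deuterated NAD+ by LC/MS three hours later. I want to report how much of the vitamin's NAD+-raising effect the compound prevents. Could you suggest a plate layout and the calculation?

Use four conditions in every cell preparation: solvent alone, solvent plus tracer, inhibitor alone and inhibitor plus tracer. The tracer-free wells supply the baselines you need.

A fall in deuterated NAD+ shows that fewer supplied rings are in the pool. It need not mean that the pool gained less, since tissue completely lacking the synthetase can accumulate unlabeled NAD+ after labeled nicotinic acid. That has yet to be established for partly inhibited liver cells, so measure both forms.

Quantify NAD+ from M+0 through M+4 against a standard curve, correct for natural abundance and normalize to cell protein. With and without inhibitor, calculate Δ as the mean with tracer minus the matching mean without it. Do this for unlabeled, labeled and total NAD+, taking confidence intervals across independent preparations.

Provided the solvent-treated cells show a clear rise, use:

Fraction prevented = 1 − Δtotal(inhibitor) ÷ Δtotal(solvent).

Report the drop in labeling separately. If labeling falls while an unlabeled gain keeps Δtotal the same, conclude that the compound reduces ring incorporation without detectably blocking the NAD+ rise.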